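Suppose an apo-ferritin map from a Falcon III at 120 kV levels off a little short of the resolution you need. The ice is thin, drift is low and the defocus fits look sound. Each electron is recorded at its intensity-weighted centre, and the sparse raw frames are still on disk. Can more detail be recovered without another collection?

Some detail is being lost during counting. At this voltage, around a quarter of events span at least five pixels, and centroids preserve their high-resolution information poorly, probably because faint backscattered charge shifts the calculated position. Moving them to the brightest pixel helps, but even spreading helps more. Avoid the unweighted geometric centre, which is worse than the centroid.

To correct this, return to the raw frames, since position-only exports such as EER contain no event shapes. Gain-correct and threshold them, then label each connected group of pixels. Leave groups of up to four pixels at their sub-pixel centroids. For a group of N pixels where N is five or more, add 1/N to every member.

A change of only 0.1 Å or less with your old alignments is normal and does not mean that the recount failed. Repeating all the processing can take the gain to roughly half an ångström for a mid-sized complex. Restart at motion correction, and redo defocus fitting, particle selection and alignment with the new movies.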